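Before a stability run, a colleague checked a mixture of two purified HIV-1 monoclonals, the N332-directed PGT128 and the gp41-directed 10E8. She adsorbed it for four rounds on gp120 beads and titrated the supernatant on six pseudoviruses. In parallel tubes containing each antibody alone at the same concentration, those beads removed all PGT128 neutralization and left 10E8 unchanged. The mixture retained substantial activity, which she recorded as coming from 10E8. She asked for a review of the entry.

Her reading is sound. Activity that survives gp120 beads is ambiguous in broad polyclonal plasma, where unknown N332-dependent antibodies may neutralize well yet bind the monomer poorly. How often this happens differs between labs, so anyone mapping plasma should check adsorption against single and double glycan knockouts in several virus backgrounds.

Here, however, the only N332 antibody present is PGT128, and the same beads removed all its neutralizing activity at the concentration used. That control measures function, so it says more than a negative ELISA would. A mixture of two purified monoclonals has no further N332 population that could remain unnoticed. The other control shows that 10E8 passes through the procedure intact.

She can therefore proceed as planned, without a knockout panel. For each virus, she should compare the adsorbed mixture's titer with that of the bead-treated 10E8 control and report the remaining activity as the baseline for that component. Both single-antibody tubes should stay in the protocol at later time points. The entry can be approved as written.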